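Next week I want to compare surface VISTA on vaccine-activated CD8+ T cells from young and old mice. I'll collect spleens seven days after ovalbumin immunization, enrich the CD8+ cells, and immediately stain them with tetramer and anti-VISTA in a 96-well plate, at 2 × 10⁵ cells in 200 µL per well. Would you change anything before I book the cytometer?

You can keep that setup. Activated mouse CD8+ cells lose surface VISTA within a day when cultured below about 3 × 10⁶/mL in 96-well plates, but yours are stained immediately after isolation and never enter culture. Keep them cold, block Fc receptors, and include a viability dye and an isotype or knockout control. Pool replicate wells if tetramer-positive cells are scarce, and compare their background-subtracted VISTA intensity between ages, with one value per mouse. Book the cytometer for harvest day.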